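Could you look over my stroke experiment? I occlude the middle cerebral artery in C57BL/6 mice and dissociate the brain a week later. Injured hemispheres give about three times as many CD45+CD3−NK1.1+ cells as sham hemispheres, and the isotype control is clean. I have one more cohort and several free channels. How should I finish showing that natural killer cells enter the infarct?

Spend those channels on lineage. In the spinal cord of symptomatic SOD1-G93A mice, microglia and CD45-high macrophages can carry NK1.1. The microglia upregulate its gene, Klrb1c, which suggests real expression that an isotype cannot expose. If stroke does likewise, your gate could triple without gaining any lymphocytes.

1. Add a viability dye, CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a.
2. Before looking at NK1.1, separate CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidate lymphocytes.
3. Remove F4/80+ cells from the candidates. Keep CD11b+ cells, which include mature NK cells.
4. Count the remaining CD3−NK1.1+NKp46+CD49b+ cells, using CD49a to distinguish type 1 innate lymphoid cells.
5. Multiply each compartment's cell count by its NK1.1+ fraction, judged against its own background, to see where stroke exceeds sham.

The evidence comes from one ALS model and labs disagree, so check whether it applies to stroke. Backgate your original population onto CD45 versus CX3CR1 and measure Klrb1c in sorted microglia. Claim NK entry if the increase survives myeloid exclusion and NKp46+ cells appear in infarct sections.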